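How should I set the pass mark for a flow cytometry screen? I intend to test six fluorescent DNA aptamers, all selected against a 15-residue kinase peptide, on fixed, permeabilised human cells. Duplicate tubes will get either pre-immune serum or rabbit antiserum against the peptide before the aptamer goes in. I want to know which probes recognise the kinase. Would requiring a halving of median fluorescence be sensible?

Passing only blocked probes assumes that the antiserum covers every aptamer site, and even on 15 residues it may not. A real binder can escape blocking in fixed mouse cerebellum with rabbit antiserum to a PTEN peptide, which is reason to check your system.

A drop supports recognition. For probes that stay bright, coat protein A beads with antibodies from each serum and wash. Give each set an hour with or without 3 µM peptide, then an hour with 1 µM aptamer, washing three times after each incubation. Elute in 0.15 M NaOH, neutralise with equimolar HCl, and run replicate real-time PCR against standards. Divide copies with peptide by copies without. Enrichment confined to immune beads shows that aptamer and antibody fit together. If none appears, verify peptide capture and leave specificity open.

Follow with recombinant kinase competition and a pull-down with an antibody blot, each controlled with an unrelated aptamer. Neither excludes extra targets, so knockout cells are more convincing. Drop the pass mark and retain the bright probes through these tests.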